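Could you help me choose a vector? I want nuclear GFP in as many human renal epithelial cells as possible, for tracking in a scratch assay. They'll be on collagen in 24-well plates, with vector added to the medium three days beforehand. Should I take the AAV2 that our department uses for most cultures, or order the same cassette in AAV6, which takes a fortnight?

The case for the first option is its general popularity, which says little about any one cell type. Delivery vehicles can differ enormously on the same cells, and the customary one may reach only a minority.

That is so for AAV2 in renal epithelium, possibly because of receptor use. Expect roughly a tenth of your cells to be labelled, leaving most of the wound edge untrackable.

Wait for the AAV6, which can label nearly the whole monolayer. The evidence is limited, so pilot it beside your AAV2 and an untransduced well. Count a spare well and give 100,000 vector genomes per cell: the volume in mL is the cell number times 100,000, divided by the titre per mL. At 72 hours, measure the positive percentage of live single cells by flow, then keep the lowest dose that gives enough coverage without harming viability.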